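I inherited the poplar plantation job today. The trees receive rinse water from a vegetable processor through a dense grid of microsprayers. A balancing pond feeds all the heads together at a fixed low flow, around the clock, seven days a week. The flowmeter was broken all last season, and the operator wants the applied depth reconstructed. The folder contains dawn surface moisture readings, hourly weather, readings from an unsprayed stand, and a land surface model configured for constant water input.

I can infer the depth by simulating many inputs and favoring those that reproduce the moisture. Do I need to change the constant setting first?

I would if the water arrived in pulses. Those can make modeled soil wetter throughout the record than the same depth trickled on, perhaps because the trickle loses more to evaporation. A mere 0.01 cm³/cm³ can move the answer by 20% or more. That is how morning watering treated as constant can gain an extra half in total while its weekly pattern looks right.

But the pond feeds every head at once, all the time. There is no rotation between zones and no weekend shutdown. Constant input describes what the ground received, so I'll keep it.

My first task is to vary the seasonal depth and get S = Δmoisture/Δirrigation at dawn. Reports from different models and sites don't all agree, so I need to check the sensitivity for these sprayers and this soil. Next I'll compare the model with the unsprayed stand and divide any offset by S to see how much it matters. I won't rescale the sprayed readings to an unirrigated climatology, since their extra wetness is my signal.

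I'll start with 24-day windows, well clear of the roughly 10 days below which initial moisture tends to take over. Each gets about 100 depths centered on what the system plausibly delivers. A long upper range would let noise push me high.

Each run's weight is exp(−Σ(observed − simulated)²/(2σ²)), summed across the window, with σ the standard deviation of the reading error. I'll normalize, compute the weighted mean water input, take off the rain, and resample states to carry forward.

Before using the real readings, I'll retrieve a known constant application from noisy simulated ones, inspect the seasonal bias, and adjust the window if needed. Then the operator gets the summed depth and its uncertainty.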